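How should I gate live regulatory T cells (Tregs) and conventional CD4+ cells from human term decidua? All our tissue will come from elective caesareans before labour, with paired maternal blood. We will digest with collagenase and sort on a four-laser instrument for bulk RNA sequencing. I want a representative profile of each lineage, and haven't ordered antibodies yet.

Best answer: The usual concern is inflammation from labour, which your pre-labour deliveries avoid.

The harder issue is that you must recognise each lineage through proxies. When a proxy fits only the familiar members of a class, a strict cutoff removes the others before anyone can test them. Geneticists studying heat-sensitive cells can lose the causal mutation this way: they keep only altered essential proteins, overlooking the complete loss of a protein needed only when hot.

Your tempting proxies are low CD127 for Tregs and absent PD-1 for conventional cells. In decidua, some Tregs express CD127, and PD-1 rises on both lineages. You could end up comparing a subset of Tregs against resting cells, and mistaking shared activation genes for Treg genes.

Order CD26 along with CD25 and CD127. Within live decidual CD4+ T cells, take CD25-high CD26-low as Tregs, ignoring CD127. Leave a gap, then take CD25-low/intermediate as conventional. The PD-1-high FOXP3-negative cells probably belong there, despite sometimes being called regulatory. For blood, use CD25-high CD127-low and CD25-low CD127-positive.

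Reports aren't unanimous, so test this on spare digests from several donors. Stain for FOXP3 and Helios, overlay the double-positive cells on CD25/CD26 and CD25/CD127 plots, and pick boundaries that balance purity with recovery.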